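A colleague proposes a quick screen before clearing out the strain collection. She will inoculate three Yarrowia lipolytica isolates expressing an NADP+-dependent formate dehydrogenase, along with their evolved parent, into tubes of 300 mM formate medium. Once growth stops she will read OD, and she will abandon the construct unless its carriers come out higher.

**Review:** This screen risks discarding a useful enzyme. In evolved Yarrowia its roughly twofold OD advantage emerges only with protection from oxidative stress. She should replicate all four strains with 10 mg/L butylated hydroxytoluene, an antioxidant that does nothing for the parent, and with solvent alone. She should also assay reactive oxygen species, now and after stacking further genes, because laboratories report opposing responses to increased NADPH. If only the protected isolates outgrow their matched parent, she should retain the construct and add SOD3 or GSR1 overexpression.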